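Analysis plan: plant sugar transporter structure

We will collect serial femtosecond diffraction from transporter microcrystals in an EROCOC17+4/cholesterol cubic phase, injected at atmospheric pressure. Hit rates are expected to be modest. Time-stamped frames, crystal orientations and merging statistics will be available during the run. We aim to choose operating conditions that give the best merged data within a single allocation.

Defaulting to 20 °C may waste beamtime. For A2A crystals in this matrix, 4 °C nearly doubles indexed patterns, with much smaller merged gains, but our transporter needs its own test. After confirming that crystals and matrix tolerate cold, we will run short, temperature-settled blocks at 20, 4 and 20 °C from one loading at fixed settings. We will discard consecutive repeated orientations, then compare indexed yields and equal-time merges. Widely differing warm blocks will mean reloading and repeating. We will collect cold if its merge beats both warm merges by more than their difference, and otherwise stay warm.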